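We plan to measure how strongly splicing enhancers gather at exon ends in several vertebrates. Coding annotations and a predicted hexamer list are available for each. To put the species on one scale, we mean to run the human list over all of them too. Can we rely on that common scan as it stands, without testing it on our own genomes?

No. How well the human list serves in other vertebrates is not generally established, and the way matches arise shows what to test.

A hexamer in a coding exon overlaps codons, so a list rich in certain codons tends to match where those codons are common. Amino acid usage changes with distance from exon boundaries. Measured enrichment therefore depends on how the list's preferences line up with those changes. A list favouring avoided amino acids might understate or reverse it, and even a species' own list can have that bias.

For each amino acid group, let T be Spearman's correlation of proportional usage with distance over codons 2 to 34. Let Z be (observed − expected) / standard deviation for its codons in all frames of the list, against random sets drawn at genomic codon frequencies. Boundary preference makes T negative and list preference makes Z positive, so agreement means a clearly negative rank correlation between them.

Calculate this for the native and human lists in every species with trends, and compare the lists' A and C content. Where a native list disagrees, try the human list alongside it, publish both results, and treat differences that switch with the list as unresolved.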